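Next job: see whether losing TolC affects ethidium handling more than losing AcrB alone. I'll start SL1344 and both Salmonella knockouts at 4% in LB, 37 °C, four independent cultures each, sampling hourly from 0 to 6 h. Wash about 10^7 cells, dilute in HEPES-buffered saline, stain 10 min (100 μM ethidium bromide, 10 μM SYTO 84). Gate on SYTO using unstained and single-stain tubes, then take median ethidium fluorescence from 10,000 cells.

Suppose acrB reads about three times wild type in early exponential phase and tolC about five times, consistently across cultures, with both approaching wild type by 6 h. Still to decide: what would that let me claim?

I'm reading a ten-minute balance of entry, export and binding, so I first want to know whether anything runs out. Assuming roughly 1 mL, 100 μM ethidium supplies 6 × 10^16 molecules. Ten million cells with roughly 10^7 to 10^8 nucleic acid sites each offer 10^14 to 10^15 sites, leaving dye in large excess. Binding could begin to saturate inside the mutants, but that would tend to compress their difference, and I can still distinguish fivefold from threefold.

Could the time course be peculiar to an intercalating dye? Cell size and nucleic acid content can fall severalfold as growth slows, lowering fluorescence. But I'm comparing strains at the same time, so shared changes largely cancel. To explain the early ranking, tolC cells would need about 1.7 times the binding material of acrB cells, which seems unlikely if growth and scatter are similar. Nor would a shared fall in binding sites by itself erase a fivefold ratio. Other substrates might behave differently, but the question here is about ethidium.

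I would therefore claim that losing TolC raises ethidium accumulation more than losing AcrB in early exponential phase, by about 1.7-fold in fluorescence, and that both effects fade by 6 h. That fits other TolC-dependent pumps contributing, although envelope changes from losing TolC may contribute too. The convergence means these proteins make less difference to ten-minute accumulation late in growth. I wouldn't say that efflux has stopped, because slower entry would bring the strains together even with active pumps.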